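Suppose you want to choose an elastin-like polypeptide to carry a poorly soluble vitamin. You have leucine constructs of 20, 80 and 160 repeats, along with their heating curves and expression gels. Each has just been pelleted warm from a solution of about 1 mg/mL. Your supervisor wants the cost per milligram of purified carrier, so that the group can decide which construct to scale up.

Most of you would stir all three pellets in cold buffer, spin out the debris and assay the supernatants. That suits the two long chains. But the shortest can stay aggregated well below the temperature at which it came together, and a heating curve won't warn you. If it assembles at 15 °C and disassembly lags by 15 to 20 degrees, you would have to reach freezing or below. So you discard good protein and conclude that it is expensive to make.

Get that pellet onto ice now, and keep any further warm steps as short as you can. Add enough ice-cold buffer to fall below about 0.4 mg/mL. Dilution may not undo existing clumps, so bath sonicate on ice, starting with half an hour, before you do the cold spin.

Will this hold for your protein? Experience varies from lab to lab, and the gain in yield hasn't been quantified. Spin a little, and see on a gel whether the product is in the liquid or the pellet. Calculate costs once you know you aren't throwing it away.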